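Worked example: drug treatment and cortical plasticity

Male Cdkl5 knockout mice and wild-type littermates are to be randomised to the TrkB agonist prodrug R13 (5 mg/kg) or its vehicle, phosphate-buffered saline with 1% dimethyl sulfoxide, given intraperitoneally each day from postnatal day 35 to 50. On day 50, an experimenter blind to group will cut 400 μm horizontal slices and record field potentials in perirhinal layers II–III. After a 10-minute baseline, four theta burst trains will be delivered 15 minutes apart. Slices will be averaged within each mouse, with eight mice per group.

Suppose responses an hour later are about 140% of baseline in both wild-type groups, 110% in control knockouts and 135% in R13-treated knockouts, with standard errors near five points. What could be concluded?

The vehicle and injections deserve a look first, because dimethyl sulfoxide can affect excitability and repeated handling can alter plasticity. At a typical 10 mL/kg injection volume, 1% gives roughly 0.1 g/kg, a low dose, and little should remain after slices recover in artificial cerebrospinal fluid. All four groups also receive the same saline, solvent and needle. Stress could contribute to the knockout deficit, but it cannot readily create a 25-point difference between identically handled knockout groups, and the vehicle-treated wild types potentiate well.

The drug could also do something besides gradually repairing synapses, since its active product, 7,8-dihydroxyflavone, might act acutely after the day 50 dose. Slicing and perfusion should remove much of the free compound, although downstream signalling could persist. That limits claims about durability without undermining a treatment effect.

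Finally, cutting and repeated theta bursts are common to all groups, but four trains may bring wild-type slices near their ceiling. That could conceal an enhancement in wild types, although it would not manufacture the improvement in knockouts.

With standard errors near five points, each pairwise difference has a standard error of about seven. The 30-point knockout deficit and the 25-point improvement with R13 are therefore both convincing, with a rough 95% interval of 10 to 40 points for the improvement. The difference in drug effect between genotypes is about 25 points with a standard error of ten, which gives moderate support for an interaction.

You can conclude that this R13 regimen restores perirhinal long-term potentiation in male Cdkl5 knockouts to near wild-type levels, with no detectable effect in wild types under this protocol. Exact equivalence to wild type, dependence on TrkB, persistence after withdrawal and improved memory would each need their own evidence.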